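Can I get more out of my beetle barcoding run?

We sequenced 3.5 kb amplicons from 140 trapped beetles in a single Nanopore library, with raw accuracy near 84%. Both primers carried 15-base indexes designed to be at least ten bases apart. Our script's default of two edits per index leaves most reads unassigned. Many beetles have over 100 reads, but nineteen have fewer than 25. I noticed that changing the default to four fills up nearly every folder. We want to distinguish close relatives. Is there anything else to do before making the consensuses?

Accepted answer: Change that value back first. Some of the reads filling those folders probably belong to other beetles, and you cannot count on a consensus to outvote them. The cost can be around ten times as many errors, which for your amplicon means dozens instead of a handful. That could swamp the differences between close relatives.

Ten bases of separation protects you less than it seems to. At your accuracy, some indexes are damaged beyond what the design can correct. Insertions and deletions also offer shortcuts from one index to another, and a permissive search may match neighboring DNA.

Keep two edits, insist on an index at both ends, and adjust primer matching independently. Recount after removing poor reads and those of the wrong length. For any beetle under 30 reads, try three edits. Whatever remains under 30 goes into another run, planned to leave at least 100 filtered reads each.

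Next, look for mixtures in every folder by clustering or by searching a local database. Another species from your library points to crossover. Mites, fungi, or prey may have been amplified from the beetle itself, and tighter index matching will not remove them. Then assemble and polish.

To see whether you have enough depth, pick a few read-rich beetles and obtain independent sequences for them. Make consensuses from repeated random draws of, say, 20, 50, 100, and 200 reads, and score them with and without indels. Good results have around 0.1–0.2% error. If the curve is still descending at your planned depth, you need more sequencing.

The tenfold figure is a rough average with narrow support, and some specimens may escape it. Find your own limit by including unused index pairs in the sample sheet and raising the tolerance stepwise. Stop short of where their share of reads, or the share of wrong taxa, climbs sharply. For future plates, better-separated indexes of 20–30 bases may reduce your losses.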